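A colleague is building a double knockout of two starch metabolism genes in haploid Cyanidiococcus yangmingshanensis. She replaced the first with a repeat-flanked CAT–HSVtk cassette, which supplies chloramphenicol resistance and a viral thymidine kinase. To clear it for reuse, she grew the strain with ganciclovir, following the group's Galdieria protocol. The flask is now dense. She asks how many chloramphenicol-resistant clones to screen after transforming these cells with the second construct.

She should postpone that transformation. Ganciclovir works in Galdieria but hardly restrains CAT–HSVtk Cyanidiococcus, so most of her cells probably retain the cassette and would pass chloramphenicol selection without a second edit. She should repeat the removal in chloramphenicol-free acidic medium with 10 µg/mL 5-fluoro-2′-deoxyuridine. Most marker-bearing cells should die within a week while a wild-type control survives, and recombinants should grow out at about three weeks. Once PCR confirms excision in a clone that is chloramphenicol sensitive again, she can target the second gene.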